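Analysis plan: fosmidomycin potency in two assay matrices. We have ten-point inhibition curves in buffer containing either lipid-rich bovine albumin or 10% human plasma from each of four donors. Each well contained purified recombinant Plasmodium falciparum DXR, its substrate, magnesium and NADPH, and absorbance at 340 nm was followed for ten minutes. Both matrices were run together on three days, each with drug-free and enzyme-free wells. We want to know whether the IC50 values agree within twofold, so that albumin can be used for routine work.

The lipid source needs special handling when fosmidomycin is tested against living blood-stage parasites. With their own isoprenoid synthesis blocked, they phosphorylate external prenols and use them for protein prenylation. Both plasma and lipid-rich albumin can supply these, so a growth assay would call for paired whole and delipidated plasma and salvage controls.

These wells contain a purified enzyme, and the signal is its own NADPH consumption. There is no cell to rescue, and prenols cannot substitute for the reaction being measured. We will therefore make a standard matrix comparison.

1. Calculate initial rates from the linear part of each trace, and subtract the matching enzyme-free rate.
2. Normalize to drug-free wells in the same matrix.
3. Fit four-parameter logistic curves, confirming that both plateaus are covered.
4. Calculate log(plasma IC50/albumin IC50) within each day, and average across days for each donor.
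5. Report the geometric mean ratio across donors with its 90% confidence interval.

We will adopt albumin for this enzyme assay if the interval lies between 0.5 and 2.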